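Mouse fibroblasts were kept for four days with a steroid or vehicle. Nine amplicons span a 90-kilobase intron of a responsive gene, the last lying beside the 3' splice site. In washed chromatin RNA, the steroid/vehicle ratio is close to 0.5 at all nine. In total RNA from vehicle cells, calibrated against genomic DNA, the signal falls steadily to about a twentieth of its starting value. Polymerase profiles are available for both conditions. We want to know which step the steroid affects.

At steady state, the abundance of a stretch of RNA equals its production rate times its lifetime. Let polymerases initiate productively at rate F and cross an intron of length L at speed v, with few terminating inside it. Sequence at position x waits (L − x)/v for the intron to be finished, then 1/ks for processing at rate ks. The nascent signal is therefore:

S(x) = F[(L − x)/v + 1/ks]

This expression can mislead when excised introns stay on chromatin and are degraded slowly. A retained fraction f, degraded 5' to 3' at speed kd, adds fx/kd inside the bracket. If f/kd approaches 1/v, position cancels and faster splicing mimics reduced initiation.

Here, however, the control's total RNA, which includes all the excised introns, falls about twentyfold. Degradation must far outpace elongation, as is typical of long mammalian introns. Even complete retention could not cancel the gradient, so the ordinary analysis applies.

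First, form the ratio, with primes marking steroid values:

R(x) = (F'/F) × [(L − x)/v' + 1/ks'] / [(L − x)/v + 1/ks]

Second, consider the two ends. Travel time dominates at the 5' end, whereas the splicing wait matters most at the 3' end. Faster splicing would bend R downward near the last amplicon, and slower splicing would bend it upward. A change in F scales all positions equally, which matches the data. Indeed, the splicing wait supplies at most a twentieth of the 5' signal, so abolishing it could never halve that signal.

Third, check speed using the polymerase profiles. Divide termination-window reads by gene-body reads in each condition. With constant termination dwell time, the fold change in this index estimates v'/v.

Finally, if speed is unchanged, R reduces to F'/F. Average it across amplicons within each biological replicate and take the error across replicates. The reading is that the steroid roughly halves productive initiation.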